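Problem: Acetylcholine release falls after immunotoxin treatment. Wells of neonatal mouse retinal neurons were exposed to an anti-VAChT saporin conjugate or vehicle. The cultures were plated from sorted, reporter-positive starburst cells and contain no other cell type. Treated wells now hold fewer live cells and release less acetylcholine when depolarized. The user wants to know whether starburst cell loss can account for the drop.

Hidden losses are a concern when a conjugate reaches mixed tissue. In an intact eye, it may kill horizontal cells despite selective staining, so every layer needs checking. These wells contain only starburst cells, which leaves no other population to lose. Proceed with the usual comparison. Calculate loss as 1 − (treated live count / vehicle live count), using independent cultures as replicates, and compare it with the fractional fall in release. If the two are similar, starburst loss accounts for the drop. No additional cell-class stains are needed.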